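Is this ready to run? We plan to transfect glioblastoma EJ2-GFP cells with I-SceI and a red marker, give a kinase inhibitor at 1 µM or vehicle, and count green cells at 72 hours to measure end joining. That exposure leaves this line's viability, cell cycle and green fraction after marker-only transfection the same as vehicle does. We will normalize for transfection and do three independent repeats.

You are dosing the cells that generate your readout, which always raises the question of whether the compound can produce signal by itself. The BET inhibitor birabresib can do so in EJ2-GFP cells. They turn green without nuclease, and the extra positives can fill the gap left by inhibited repair. That is why each drug and reporter pairing needs a no-nuclease comparison, followed by pre-cut, non-replicating plasmids if background rises.

Such masking requires the drug to increase fluorescence in cells lacking I-SceI. Your marker-only cells are exactly that comparison, in the same line at the same dose and duration, and they match vehicle.

Go ahead with the integrated reporter as planned. Normalize each green fraction for transfection, and report the inhibitor relative to vehicle across your three repeats.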